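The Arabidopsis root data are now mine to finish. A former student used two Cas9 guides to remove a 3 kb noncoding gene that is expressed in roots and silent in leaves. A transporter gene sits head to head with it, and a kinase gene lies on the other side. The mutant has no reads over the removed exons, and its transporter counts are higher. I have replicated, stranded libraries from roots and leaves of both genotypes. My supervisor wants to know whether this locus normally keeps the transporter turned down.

Before I call this repression, I need to know where the extra reads begin. The cut could have removed termination signals on either strand while sparing promoters nobody annotated. A short antisense RNA that used to stop inside those 3 kb could now run into the transporter and be counted as transporter message. The head-to-head arrangement does not prevent that, and empty exons only tell me that the DNA is gone.

1. Most importantly, I will plot uniquely mapped root reads from the kinase through the transporter, separately for each strand and genotype, scaled to show faint intergenic signal.

2. I will mark the real starts and ends in wild type, including antisense RNAs and anything upstream of the annotation. Any transcript that keeps its promoter but loses its end gets flagged.

3. I will follow each one in the mutant to see whether it fades to background before reaching a neighbor. Arrival on the neighbor's strand can add counts, while arrival on the opposite strand may lower expression.

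4. I will count reads by strand in windows both alleles share, from the surviving promoter to the first breakpoint and from the second breakpoint to the neighbor, and test those counts between genotypes. Dividing reads by window kilobases and by millions of mapped reads will show whether the extension could plausibly supply the transporter's gain.

5. I will assemble mutant reads de novo, look for transcripts crossing the junction into the transporter, and confirm them by strand-specific RT-PCR. Such RNA may make no protein.

6. I will check leaves. An extension should vanish wherever its promoter is off, so a change there suggests DNA effects, sampling, staging, or linked background.

I cannot guess the outcome, since how often this happens is unknown. If I find an extension, I will report an allele effect, leave normal function open, and propose restoring a terminator to test causation. If good coverage shows none, I still have to separate the RNA, its transcription, and the DNA.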